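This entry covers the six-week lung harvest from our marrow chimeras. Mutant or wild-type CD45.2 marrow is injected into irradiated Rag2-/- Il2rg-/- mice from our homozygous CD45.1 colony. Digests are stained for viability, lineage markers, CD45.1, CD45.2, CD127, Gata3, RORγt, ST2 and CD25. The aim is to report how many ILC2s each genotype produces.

1. Gate live CD45.2+ CD45.1- cells and accept them as donor-derived. Residual Gata3-high host cells confuse attribution when donor and host share a CD45 allele, but our hosts are CD45.1.
2. Verify that boundary on an untransplanted lung, as for any congenic stain. This also shows whether our colony has residual cells, which not all labs find.
3. Count Lineage- CD127+ Gata3-high RORγt- cells expressing ST2 and CD25, because those two markers establish maturity.
4. Compare genotypes directly, since these counts need no correction for host cells.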